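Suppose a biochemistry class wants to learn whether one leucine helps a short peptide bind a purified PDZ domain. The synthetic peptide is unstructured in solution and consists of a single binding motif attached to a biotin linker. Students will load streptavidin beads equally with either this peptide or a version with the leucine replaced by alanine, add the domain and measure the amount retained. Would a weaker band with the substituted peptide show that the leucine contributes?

A pulldown signal arises when partner molecules occupy available sites on a captured bait and remain through washing. We can derive the right comparison from that.

At low occupancy, the signal is approximately background plus bait amount multiplied by free partner concentration and a retention factor. That factor collects the contributions of every accessible site on the bait.

Subtracting background and holding the partner concentration constant gives:

Relative binding = [(mutant signal − background) / mutant bait] / [(normal signal − background) / normal bait].

This ratio compares whole baits. It describes one site only if the alteration leaves no other contribution to change or take over.

Large, multidomain baits need not meet that condition. With overexpressed proteins in COS-7 pulldowns, talin1 recovers more Caskin2 after its R8 domain is deleted, although R8 binds Caskin2 directly. There, the ratio cannot rule out the deleted domain, which must be tested separately.

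The class's bait is one unstructured motif. It has no other site to expose, no self-inhibited fold to open and no folded domain to misfold. Whatever accounts for talin's behaviour, this site is already being tested alone. The ratio therefore measures the effect of the substitution on that site, and the standard procedure follows.

1. Prepare equal amounts of beads carrying normal peptide, substituted peptide or biotin alone.
2. Add the same subsaturating concentration of PDZ domain to each.
3. Incubate, wash and elute all samples identically.
4. Measure the bands within the detector's linear range and subtract the biotin-only background.
5. Divide the substituted peptide's signal by the normal peptide's signal. The equal bait amounts cancel from the formula.

If replicate ratios fall clearly below one, conclude that the leucine contributes to binding.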